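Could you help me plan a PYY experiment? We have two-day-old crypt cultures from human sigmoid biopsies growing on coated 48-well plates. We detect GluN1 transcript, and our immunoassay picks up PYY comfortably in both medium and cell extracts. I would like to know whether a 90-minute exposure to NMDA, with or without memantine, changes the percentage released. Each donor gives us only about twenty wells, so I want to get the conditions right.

Wash with saline containing 1.2 mM Mg²⁺, and stimulate in it too unless a pilot supports less. The customary Mg²⁺-free NMDA buffer can rapidly strip established crypts from the plate despite its calcium. GLUTag cells cope with that buffer, but they neither predict crypt attachment nor model PYY well.

Because the detachment is poorly documented, spend your first preparation comparing 1.2, 0.6, 0.3 and 0.1 mM for the whole 90 minutes, with all the usual handling. Count identical fields before and after, and assess LDH, basal PYY and forskolin/IBMX responsiveness. Take the lowest concentration that performs as well as 1.2 mM. If none does, explore mild KCl depolarization, with controls for its own secretory effect.

Then compare vehicle, NMDA, memantine and both drugs, after piloting glycine at 10 and 300 µM. Blockade might raise or lower release. Remaining Mg²⁺ can hide a response, so no change would be inconclusive.

For every donor, confirm attachment and centrifuge the medium. Lost crypts reduce the extract's PYY and can falsely raise the percentage released.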